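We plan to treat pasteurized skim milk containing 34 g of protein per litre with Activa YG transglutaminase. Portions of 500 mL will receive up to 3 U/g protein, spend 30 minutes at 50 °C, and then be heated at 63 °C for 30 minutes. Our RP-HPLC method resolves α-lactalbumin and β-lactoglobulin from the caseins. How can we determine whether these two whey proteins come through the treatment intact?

Start with what the detector records. A peak area sums everything that absorbs within a retention window:

Observed area = area from whey monomer + area from anything eluting with it.

An unchanged area therefore implies unchanged monomer only if the second term and the response per gram stay constant. In untreated milk, peak area is a sound measure. In milk treated as planned here, whey peaks can grow while the monomer bands on a gel fade with dose. Since the enzyme cannot synthesize whey protein, the areas cannot be converted to concentrations. Cross-linked protein is a likely, unconfirmed contributor to the second term, and other components of the preparation are another possibility.

It follows that we need a separation by size, in which monomers have their own positions. A second reversed-phase method does not supply that.

1. Set the doses. Each portion contains 17 g of protein, so 0, 1, 2 and 3 U/g require 0, 17, 34 and 51 U.
2. Incubate and heat all four identically, leaving dose as the only difference.
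3. Keep additional enzyme-free milk out of the 63 °C step. This isolates the effect of that heating, which is negligible here.
4. Load equal amounts of milk for non-reducing SDS-PAGE on a 4–20% gradient gel, with milk protein standards. Compare each whey monomer band with the heated zero-dose lane. This is the decisive comparison, and fading with dose shows loss caused by the preparation.
5. Before blaming enzymatic cross-linking, analyse milk given matching doses of previously inactivated enzyme by both HPLC and gel. Add a reducing gel, since disulfide aggregation can also remove monomers from non-reducing lanes.

The gel gives a qualitative answer, and calibrated densitometry is the first thing to try for a percentage. Wherever the bands fade, we will report whey monomer loss, however large the peaks are.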